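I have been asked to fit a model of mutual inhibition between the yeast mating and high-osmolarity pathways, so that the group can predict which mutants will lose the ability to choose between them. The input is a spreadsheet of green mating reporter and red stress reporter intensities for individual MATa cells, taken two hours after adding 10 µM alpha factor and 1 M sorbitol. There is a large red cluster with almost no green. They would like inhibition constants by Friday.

Normally I would fit every cell, but that could turn death into an inhibition constant. Sorbitol with this much pheromone can kill about a third of cells by two hours, and dead cells can look red-only. I will request a repeat in 0.75 M KCl, where I expect roughly a fifth as much death. That expectation rests on limited strain evidence, so we need to count the fraction stained by 0.01% methylene blue under each combined treatment. I will fit only cells judged alive independently of the reporters, and report how many I dropped.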